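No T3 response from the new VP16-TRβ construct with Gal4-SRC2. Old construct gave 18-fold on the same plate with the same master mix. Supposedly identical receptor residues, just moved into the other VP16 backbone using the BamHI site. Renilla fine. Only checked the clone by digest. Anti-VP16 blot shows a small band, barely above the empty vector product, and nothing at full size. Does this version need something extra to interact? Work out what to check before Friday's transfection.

It's unlikely to need anything extra. The BamHI move probably put TRβ out of frame, giving VP16 plus a short tail before a stop codon, which fits your blot.

1. Send the clone for sequencing today, covering both junctions or the whole plasmid. A digest won't reveal the frame.
2. Meanwhile, translate the predicted fusion from VP16 onward, since BamHI's frame can differ between backbones. If it's in frame, look for a reversed insert or a junction stop codon.
3. For a frameshift or stop, correct the junction by mutagenesis or reclone with an adjusted primer. For a reversed insert, screen more colonies with an asymmetric digest.

Confirm the replacement by sequencing and a full-size band. If it isn't ready by Friday, use the old construct.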